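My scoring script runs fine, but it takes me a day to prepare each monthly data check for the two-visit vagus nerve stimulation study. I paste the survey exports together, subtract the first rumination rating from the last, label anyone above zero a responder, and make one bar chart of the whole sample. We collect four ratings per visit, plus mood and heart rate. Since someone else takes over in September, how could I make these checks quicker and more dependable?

I'd extend your script so that it reads untouched exports from one folder and produces the whole report in one command, using Quarto or R Markdown, or Jupyter if you use Python. The pasting is probably where most of your time and risk lie. Have it build one table with a row per participant, visit and rating, joining mood and heart rate by ID, visit and time point.

Open the report with a list of problems: duplicate or unmatched IDs, missing ratings, out-of-range values, misordered timestamps and implausible heart rates. Make it stop if expected columns change. Keep corrections in a separate file that the script applies, so nobody edits raw data.

I'd also drop the responder label. Anything above zero includes measurement noise, and last minus first misses someone who rises and then recovers. Replace the bar chart with each person's four ratings as lines, split by visit, with the mean overlaid, and do the same for mood and heart rate. That will reveal floor effects or a shifted second-visit baseline that pooling hides. If you need categories, count reliable increases, decreases and unchanged cases separately, using one threshold for both visits. Keep active and sham labels out of these checks if the study is blinded.

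If both visits use a social stressor, rumination may barely rise the second time even though mood and heart rate respond. Have the report show each visit's change from both the opening rating and the one just before the stressor, if collected, since a fall between them can hide a rise.

Allow two or three days to build it, and verify it against last month's numbers. Save package versions and a one-page guide, then have your successor run it unaided before September, while you can still fix whatever trips them up.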